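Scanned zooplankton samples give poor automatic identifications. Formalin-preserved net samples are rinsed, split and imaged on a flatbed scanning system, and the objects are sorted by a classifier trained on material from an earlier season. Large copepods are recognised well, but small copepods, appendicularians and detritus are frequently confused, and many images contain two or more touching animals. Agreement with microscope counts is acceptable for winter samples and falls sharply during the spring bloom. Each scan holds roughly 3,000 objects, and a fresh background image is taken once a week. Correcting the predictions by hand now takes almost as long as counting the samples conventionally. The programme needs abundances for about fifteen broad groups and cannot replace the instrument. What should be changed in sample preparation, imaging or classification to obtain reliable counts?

Overcrowding is the likeliest main problem, compounded by a training set that lacks bloom material. Sieve into two size fractions at about 1 mm, rinse away phytoplankton gently, and split to roughly 1,000 to 1,500 objects per scan. Separate touching animals with a soft probe, and take a background daily, using degassed water at room temperature.

Retrain on the new scans across all seasons, aiming for several hundred validated images per group, with extra classes for detritus, fibres, bubbles and multiples. Scan at 2,400 dpi or more for small copepods.

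First rescan one spring sample at half density. If agreement improves, crowding matters, while errors on isolated animals call for retraining. Validate in bulk, sorted by confidence, in EcoTaxa for example. If appendicularians remain unreliable, count that group by microscope.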